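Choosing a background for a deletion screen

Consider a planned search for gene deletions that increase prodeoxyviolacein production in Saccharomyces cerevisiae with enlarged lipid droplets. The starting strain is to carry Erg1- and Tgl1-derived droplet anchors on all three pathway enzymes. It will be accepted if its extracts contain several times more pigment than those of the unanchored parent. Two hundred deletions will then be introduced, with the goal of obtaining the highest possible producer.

Every mutant inherits the weaknesses of its background. In this system, anchoring several enzymes can leave yield below half that of the best single fusion while comfortably passing the proposed acceptance test. Months of screening might therefore recover less than could be gained by omitting two anchors.

The background should be settled first. Begin by anchoring only the final enzyme, facing inward, since the enzyme with the most hydrophobic substrate is the best first candidate. Examine the first and middle enzymes individually, keeping any with a water-soluble substrate facing the cytosol. Then measure pigment from parallel triplicate cultures of the parent, the leading single fusion and the proposed combination, holding promoters and copy numbers constant. This direct check matters because laboratories have had differing results, and combinations can equal or slightly surpass single fusions in other pathways. When a combination falls short, blotting the key enzyme in both anchored strains shows whether its level declined.

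The deletions should be built in the best single-fusion strain unless the combination has outperformed it.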